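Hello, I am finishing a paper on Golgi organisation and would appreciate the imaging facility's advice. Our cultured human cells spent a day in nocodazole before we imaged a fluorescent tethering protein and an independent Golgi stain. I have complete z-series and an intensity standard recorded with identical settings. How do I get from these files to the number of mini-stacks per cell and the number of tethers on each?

The usual first move is to count the particles and average their brightness. However, some particles are likely to be two mini-stacks that remain attached. In endothelial cells, allow for about half being pairs. That would leave your count a third too low and, if stacks are equally loaded, your tether number about 50% too high. Watershed will not reliably separate them, so use their lengths as follows.

1. Detect particles with the independent stain, retaining attached pairs as one particle.
2. Collect the long-axis length, L, and integrated tether fluorescence after subtracting background. Review elbow-shaped particles, which may be angled pairs.
3. Determine how long one stack is under your treatment, preferably from electron micrographs. Call this l. The endothelial figure of 0.6 μm will get you started. Deconvolve or use size standards to account for optical broadening.
4. Score each particle as n = max(1, round(L/l)). A 1.2 μm particle then counts as two. Open the images for anything scoring three or more, as it may be a cluster or undispersed Golgi.
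5. Use your standard to turn fluorescence into tether numbers. **A cell's mini-stack count is Σ n, and its tethers per mini-stack are Σ tethers / Σ n**, taken over identical particles.
6. Give the proportion of particles scored as pairs in the paper.

That proportion could be quite different in your line, as results elsewhere are mixed, but do not assume your dose or timing eliminates pairs. Check a sample by electron or super-resolution microscopy, which can distinguish them from oversized singles.

Before submitting, recalculate from singles only and confirm that pairs have approximately twofold signal. A mismatch suggests scoring errors or different composition and calls for separate reporting. Watch for compact particles of double intensity, which could be pairs viewed end-on. Include the range of answers you get when you shift l and the detection threshold.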